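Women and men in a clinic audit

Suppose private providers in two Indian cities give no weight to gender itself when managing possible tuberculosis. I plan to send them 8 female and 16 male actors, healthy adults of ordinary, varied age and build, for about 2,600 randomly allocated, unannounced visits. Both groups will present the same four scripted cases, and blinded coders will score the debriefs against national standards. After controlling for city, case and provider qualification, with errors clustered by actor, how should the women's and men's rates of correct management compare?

I'll follow a visit from allocation to score. Random assignment gives both groups comparable providers, and the scripts give them the same histories. What else enters the consulting room? The actors' bodies do, and the men will probably be taller and heavier. Providers could respond to build without caring about gender. But the cues that suggest tuberculosis are wasting or frailty, which healthy adults of ordinary build lack. To create a five-point gap, normal differences in size or age would have to sway one decision in twenty, consistently in one direction. Beside a scripted persistent cough, that seems unlikely.

Next, the consultation becomes a debrief and then a code. Could one group lose more information along the way? Tests, prescriptions and referrals are concrete and often written down, and the coders are blinded, so I see little room for that.

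Finally, the scores are averaged over just 24 actors. Individual manner could leave a chance gap, which clustering addresses, preferably with a small-sample correction.

I therefore expect essentially equal adjusted rates of correct management. The estimate may miss zero by a few percentage points in either direction, with a confidence interval that will most likely include zero.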